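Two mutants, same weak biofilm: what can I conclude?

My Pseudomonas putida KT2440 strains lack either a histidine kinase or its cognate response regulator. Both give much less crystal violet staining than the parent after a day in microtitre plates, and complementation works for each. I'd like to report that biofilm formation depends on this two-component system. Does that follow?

Not yet, because you need the double knockout. In each single mutant, the surviving protein may disrupt attachment through stray phosphorylation, so cells missing both could be fine. Complementation cannot exclude this, since it also gives the survivor its partner back. Nobody knows how common this is, so stain the double alongside the parent and singles. If it is defective and both genes together rescue it, your claim holds. If its confidence interval excludes a meaningful drop from the parent, the system is dispensable in your assay, whatever the singles do.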